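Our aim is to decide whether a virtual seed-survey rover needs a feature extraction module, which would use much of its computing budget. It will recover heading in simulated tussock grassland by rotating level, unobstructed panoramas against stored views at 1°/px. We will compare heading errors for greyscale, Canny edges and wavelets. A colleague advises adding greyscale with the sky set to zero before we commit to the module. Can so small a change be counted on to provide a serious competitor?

Yes. In level, unobstructed views of simulated tussocks at 1°/px, zeroing the sky takes greyscale from about the worst encoding to matching Canny edges and beating wavelets. A comparison with raw greyscale alone would justify the module with a gain that is available almost free.

The analysis will proceed as follows.

1. We will zero the sky in both stored and current panoramas, and report this version beside raw greyscale.
2. We will score every encoding by the sideways displacement at which 10% of locations have heading errors above 22.5°. Larger is better.
3. We will subtract the higher of the two pixel scores from each feature score, holding resolution and viewing conditions fixed.
4. If the rover's task expands to rough or cluttered ground, we will repeat this with 5° and 10° of pitch and roll, and an obstruction. Adjusted pixels lose to wavelets under strong pitch and suffer badly when the view is blocked.

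The module will get its computing budget only if it beats the stronger pixel baseline in conditions the rover must handle. Otherwise, the rover will use pixels.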